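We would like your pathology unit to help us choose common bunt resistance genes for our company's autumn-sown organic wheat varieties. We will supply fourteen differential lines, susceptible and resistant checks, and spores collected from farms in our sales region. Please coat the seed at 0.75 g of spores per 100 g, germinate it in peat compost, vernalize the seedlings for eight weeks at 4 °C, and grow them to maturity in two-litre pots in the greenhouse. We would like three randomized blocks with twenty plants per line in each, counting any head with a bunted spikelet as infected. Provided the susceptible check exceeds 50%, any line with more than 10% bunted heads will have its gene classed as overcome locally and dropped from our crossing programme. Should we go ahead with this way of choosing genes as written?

My first worry is that seedlings might escape infection, since bunt needs cool conditions during germination and you give no temperature for that stage. But poor infection would fail your 50% susceptible check, so that is covered. The spore coating is generous, which suits a resistance test, and counting partly bunted heads is reasonable because they still contaminate grain.

Next I wonder about numbers. Three blocks of twenty give 3 × 20 = 60 plants per line, and 10% of 60 is six plants. Heads on one plant tend to share its fate, so borderline results will be uncertain, although clear failures should stand out. Farm spores could miss a rare race, but they are the relevant population to start with.

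What I cannot dismiss is the step from bunted in a pot to overcome on farms. Resistance acts largely after the fungus enters the seedling, by keeping it from reaching the developing head, and that contest depends on temperature and plant development. Eight weeks at a steady 4 °C followed by greenhouse growth differs considerably from a winter outdoors. There is a risk that some genes which hold in an autumn-sown crop would let through more than 10% here, without any matching virulence in the spores.

Would the checks reveal that? The susceptible check only shows that infection was sufficient. A clean resistant check shows that its own resistance held, which says little about the other genes. More pots would simply repeat any bias, and the resulting mistake would stay hidden, because a dropped gene is never tested again.

So I would run the greenhouse screen, but not adopt the discard rule as written. My one addition is to sow the same inoculated lines and checks in replicated autumn field rows in your region, dropping a gene only when it also fails there. I expect strongly infected lines to fail in both settings, and I am fairly confident of that, but much less sure about those modestly above 10%.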